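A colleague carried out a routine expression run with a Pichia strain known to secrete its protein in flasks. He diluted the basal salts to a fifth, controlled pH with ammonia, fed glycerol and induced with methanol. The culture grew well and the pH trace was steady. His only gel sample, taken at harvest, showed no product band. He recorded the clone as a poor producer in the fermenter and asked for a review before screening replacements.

An empty harvest lane arises either when little protein is secreted or when secreted protein is later digested. His medium makes digestion a serious possibility. Diluting the phosphoric acid removed about four fifths of the ammonium normally formed during neutralization, and a steady pH says little about what remained. Cultures like this can turn proteolytic so quickly and completely that even daily gels miss the onset.

He should keep the clone and repeat the run with 5 to 6 g/L ammonium chloride present from the outset, dissolved before the ammonia goes in. Holding it back until damage shows would be too late.

Beginning with the glycerol feed, he should also test ammonium and retain supernatant at intervals of a few hours. On reducing gels, a band that builds and then fades would establish degradation. Should that happen with ammonium still abundant, he can induce more briefly at lower density.

The remedy has a narrow evidence base and may leave some clipping, but it deserves a run before any new screening.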